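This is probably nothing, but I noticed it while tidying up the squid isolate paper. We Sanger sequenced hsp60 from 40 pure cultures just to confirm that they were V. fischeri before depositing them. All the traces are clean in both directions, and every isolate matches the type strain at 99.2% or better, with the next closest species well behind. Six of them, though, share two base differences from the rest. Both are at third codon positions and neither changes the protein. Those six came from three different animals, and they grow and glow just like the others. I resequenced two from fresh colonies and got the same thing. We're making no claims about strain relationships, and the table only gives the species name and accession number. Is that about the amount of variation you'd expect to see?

Yes, that's ordinary variation within a species. Two synonymous changes at third positions are just what you'd expect in a housekeeping gene like hsp60, and matches of 99.2% or better, with the next species well behind, comfortably support calling all 40 V. fischeri.

Clean traces in both directions and the same result from fresh colonies mean that the six simply carry a second allele. Finding it in three animals is unsurprising too, since squid acquire their symbionts from a mixed population in the surrounding seawater.

There's no need for more sequencing, and the table can stay as it is. Just submit each isolate's own sequence if the hsp60 reads are going into GenBank, and go ahead with the deposit.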